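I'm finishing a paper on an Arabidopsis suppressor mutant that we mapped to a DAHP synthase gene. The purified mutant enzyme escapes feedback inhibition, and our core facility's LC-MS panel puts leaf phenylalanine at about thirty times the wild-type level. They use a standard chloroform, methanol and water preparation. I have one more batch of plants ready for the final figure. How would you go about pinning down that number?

Your mutant probably accumulates arogenate, which becomes phenylalanine during unbuffered extraction and could inflate that figure as much as sixfold. Repeating the same preparation would repeat the error. Have the facility substitute cold 1% 2-amino-2-methyl-1-propanol, pH 10, for the water, then redissolve the dried extract in 80% methanol with 1 mM NaOH. Ask for zwitterionic HILIC, counting only the peak that matches authentic phenylalanine, since arogenate elutes later and generates identical ions in the instrument. The bias varies, so run a water aliquot alongside to gauge yours, and publish the alkaline result.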